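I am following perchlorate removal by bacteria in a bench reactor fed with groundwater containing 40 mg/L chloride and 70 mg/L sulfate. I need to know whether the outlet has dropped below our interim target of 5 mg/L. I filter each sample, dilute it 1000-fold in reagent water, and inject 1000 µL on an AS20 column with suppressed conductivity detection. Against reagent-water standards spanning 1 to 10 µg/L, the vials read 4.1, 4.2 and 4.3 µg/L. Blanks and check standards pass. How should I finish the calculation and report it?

The usual approach is to read the vial against clean standards and multiply by the dilution factor. Its weakness is the assumption that perchlorate responds equally in sample and standard. That can fail when a large volume of undiluted water is injected, because ordinary levels of chloride, sulfate and other anions leave a tail that distorts the perchlorate peak. Near 1 µg/L, results may then be 30–50% low, with greater losses at larger volumes and lower concentrations.

Your 1000-fold dilution removes that cause. The vials hold only about 0.04 mg/L chloride and 0.07 mg/L sulfate from the feed, and the chloride produced by perchlorate breakdown is diluted just as much. What reaches the column is practically reagent water, so go ahead with the usual calculation.

1. Confirm that the readings lie within the calibration range. Yours are comfortably between 1 and 10 µg/L.
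2. Look over the peak integration as you would for any run, and file the passing blanks and check standards with it.
3. Average the three readings, which gives 4.2 µg/L.
4. Multiply by 1000 to obtain 4200 µg/L, or 4.2 mg/L, in the outlet.
5. Attach your normal measurement uncertainty, including the pipetting in the dilution. The result is 0.8 mg/L under the target, so it passes provided your expanded uncertainty is smaller than that margin.
6. Report the value with its dilution factor. You need no cleanup cartridges, smaller loop or recovery correction.

Revisit this only if the outlet later falls to a few µg/L and you begin injecting it undiluted. Laboratories do not all see the same loss under those conditions, so you would then check your own by spiking similar perchlorate-free water at the new target and dividing its response by that of an equal clean standard. Today's result stands as calculated.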